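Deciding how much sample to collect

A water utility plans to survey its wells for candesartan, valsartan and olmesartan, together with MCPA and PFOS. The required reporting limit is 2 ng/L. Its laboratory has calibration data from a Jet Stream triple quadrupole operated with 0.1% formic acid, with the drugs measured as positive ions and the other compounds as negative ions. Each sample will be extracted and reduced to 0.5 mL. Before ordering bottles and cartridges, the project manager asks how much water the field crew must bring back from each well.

The required volume follows from the instrumental quantification limit:

Sample volume (L) = instrumental limit (ng/mL) × extract volume (mL) / [reporting limit (ng/L) × fractional recovery].

Using the existing calibration could overstate the volume needed for the drugs by an order of magnitude. Although sartans are best measured as [M+H]+, most can give about tenfold more signal on a Jet Stream source when 1 mM ammonium fluoride replaces formic acid. Allowing for a mere doubling would still leave the estimate far too high. Phenoxy herbicides and perfluorinated acids in negative mode change by only about 20–40%, so no common factor can be applied to the panel.

Settle the additive before ordering anything. The tenfold figure has a limited experimental basis and needs local confirmation.

1. Begin with fluoride and examine both polarities.
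2. Make replicate 2 µL injections of a 5–10 ng/mL standard with each additive. Stronger standards may saturate and conceal the gain. Flush well between eluents, and widen the windows to accommodate retention shifts.
3. Express each gain as mean area with fluoride over mean area with formic acid. Adopt the additive favored by the strongly affected compounds, combining polarities in one run.
4. Take each instrumental limit as the concentration giving a signal-to-noise ratio of 10 on the weaker transition.
5. Measure recovery, and evaluate the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area. Aim for 80–120%, retain labeled surrogates, and allow extra margin for any suppression.
6. Calculate the volume for every analyte and collect enough for the most demanding one.

As an illustration, at 80% recovery a limit of 2 ng/mL requires 625 mL, whereas 0.2 ng/mL requires about 63 mL. Once the sartans improve, MCPA or PFOS may be what determines the bottle size.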